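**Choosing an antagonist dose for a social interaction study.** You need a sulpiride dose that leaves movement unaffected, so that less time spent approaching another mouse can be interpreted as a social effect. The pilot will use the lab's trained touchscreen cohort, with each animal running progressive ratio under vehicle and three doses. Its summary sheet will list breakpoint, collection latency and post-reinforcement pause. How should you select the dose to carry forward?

1. **Add activity to the pilot.** The summary sheet could approve a dose that reduces movement. In well-trained males, 100 mg/kg intraperitoneally at 20 minutes lowers beam-break rates by around 30% without clearly changing anything on that sheet. Such a reduction could later be mistaken for lost social interest.
2. **Use the delay planned for the main study.** Outcomes differ between regimens, and timing is a likely contributor.
3. **Record both beams during the task.** Place them 6 cm from the screen and 3 cm from the magazine. Keep their rates separate, since one can fall without the other.
4. **Calculate 100 × (dose − vehicle)/vehicle for every animal and measure.** This puts them on one scale. Slowing lowers rates and lengthens latencies.
5. **Compare confidence intervals with a preset tolerance.** A nonsignificant change can still be large enough to matter.
6. **Reject doses that clearly reduce activity, even when task measures hold.** Carry forward the highest dose whose intervals exclude meaningful slowing, and record movement in the social arena too, since it is a different task.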